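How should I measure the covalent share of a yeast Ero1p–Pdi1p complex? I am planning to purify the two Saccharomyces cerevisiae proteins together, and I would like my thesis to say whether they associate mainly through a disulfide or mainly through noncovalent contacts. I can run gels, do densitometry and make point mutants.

Most people would block with N-ethylmaleimide and quantify a nonreducing lane. However, human 1:1 Ero1–PDI runs only about 15% linked that way, versus about 90% with PDI's resolving Cys400 changed to alanine, so check whether yeast also shows a gap. Add a reduced lane for the partner ratio. If linkage explains the association, keep the simple assay. If it falls far short, change each Pdi1p resolving cysteine to alanine separately and compare linked bands that migrate like wild type. An increase implicates that cysteine without measuring native bonding. In that case, report wild-type linkage as a minimum, beside the ratio and mutant value.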